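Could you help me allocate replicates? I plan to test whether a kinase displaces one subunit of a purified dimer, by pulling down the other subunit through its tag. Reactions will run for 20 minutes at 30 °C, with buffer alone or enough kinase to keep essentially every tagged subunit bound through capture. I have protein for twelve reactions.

Replicate planning depends on whether the readout blends responders with nonresponders, since blending shrinks the effect. In rubber-hand illusions, for instance, averaging a changed ownership rating with an unchanged touch rating can hide the response. Subunit pulldowns from cells suffer likewise when the kinase occupies only a sliver of the complex, making the kinase the better bait.

That requires an untouched majority, and your saturated reactions have none. If half of the kinase-bound dimers separate, your signal falls by about half. Use the tagged subunit as planned. Run six independently assembled pairs, with and without kinase, blot each pair side by side, and compare the partner-to-bait ratios with a paired test.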